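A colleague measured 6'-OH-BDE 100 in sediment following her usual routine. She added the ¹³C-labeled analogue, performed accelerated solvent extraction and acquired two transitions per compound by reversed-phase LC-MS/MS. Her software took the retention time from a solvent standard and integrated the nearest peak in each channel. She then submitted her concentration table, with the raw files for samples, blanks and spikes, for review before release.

Picking the one peak that matches the standard is normal practice, but here it leaves some analyte uncounted. Both 6'-OH-BDE 100 and its label convert to an unidentified OH-pentaBDE that appears just ahead of the parent in the same transitions. Accelerated solvent extraction promotes this, so solvent standards give little warning. Her apparent recoveries will be reduced by roughly the fraction converted, and her nondetects may be false. The label rescues a concentration only when both forms convert equally and enough parent survives to measure.

She should identify the earlier peak by overlaying an extracted spike on a standard, then locate the pair from the labeled trace of every run. Native peaks count only if they coelute with the label and show the confirmation transition. She should add parent and product areas within each channel, divide the native total by the labeled total, and reprocess calibrants and blanks identically.

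Similar response of the two species remains an assumption, so her revised table should include native spike recoveries and flag product-only detections.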